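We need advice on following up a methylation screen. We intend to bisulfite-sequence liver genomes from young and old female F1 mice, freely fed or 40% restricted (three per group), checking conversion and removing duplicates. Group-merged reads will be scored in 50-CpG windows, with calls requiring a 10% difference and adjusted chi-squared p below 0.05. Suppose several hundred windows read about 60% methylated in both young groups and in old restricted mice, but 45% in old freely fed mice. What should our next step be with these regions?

Merging does hide differences between animals, and a chi-squared test on pooled reads overstates your certainty about mice. It's worth working out what a single outlier would have to look like, though. With similar coverage, if two old freely fed mice stayed at 60%, the third would need to be about 15% methylated to bring the group to 45%. That is a 45-point loss at hundreds of windows, each averaging 50 CpGs, which is far beyond ordinary variation among genetically uniform F1 females. A tumour could do it, but would have to dominate the sample and would probably disturb much more of the genome. One library supplying most of the reads would lower the bar, but you can see that immediately in the read counts. A shared shift is the likelier explanation.

Old livers can also accumulate immune cells, which restriction may limit. However, even cells completely unmethylated at these windows would need to supply a quarter of the DNA to turn 60% into 45%. Modest infiltration could contribute, but is unlikely to explain the whole change in grossly healthy tissue. Substantial infiltration would also show as increased methylation at hepatocyte-specific unmethylated regions in your existing data.

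I'd take these regions forward as candidates for age-related methylation loss that restriction prevents or delays. The agreement between the young groups supports that reading, since diet alone hasn't shifted the baseline. Join adjacent windows and rank them using the per-mouse values you already have, which will expose any outlier at no extra cost. Then map them to genes and liver enhancers, and confirm the strongest ten to twenty by targeted bisulfite sequencing in independent animals, measuring expression of the associated genes in the same livers. Expect the effects to shrink somewhat on validation, and prioritise regions where restriction preserves both methylation and expression.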